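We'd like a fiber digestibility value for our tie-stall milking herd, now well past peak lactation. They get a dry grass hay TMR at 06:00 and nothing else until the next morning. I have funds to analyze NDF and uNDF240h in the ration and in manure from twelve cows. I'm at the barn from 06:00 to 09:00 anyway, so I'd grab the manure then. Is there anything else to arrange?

Arrange a later visit. With this feeding routine, fecal uNDF240h and the digestibility calculated from it tend to be lowest 0–4 hours after delivery and highest around 12 hours, so your mornings would probably read low in every cow.

Collect at 14:00, eight hours after feeding, for three days. Alternatively, average samples from 18:00 and the next 06:00. Using dry matter concentrations, digestibility (%) = 100 × [1 − (diet uNDF240h / fecal uNDF240h) × (fecal NDF / diet NDF)].

Evidence for these times is limited, so check several cows against round-the-clock composites.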